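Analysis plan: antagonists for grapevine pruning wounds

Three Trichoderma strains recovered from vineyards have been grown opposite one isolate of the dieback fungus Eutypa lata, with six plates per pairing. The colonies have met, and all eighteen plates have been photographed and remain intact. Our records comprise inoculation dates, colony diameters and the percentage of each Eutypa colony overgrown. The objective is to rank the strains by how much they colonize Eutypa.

The primary outcome will be Trichoderma DNA copies per colony. Percentage overgrowth will be secondary, because it registers neither mycelial density nor invasion beneath the colony.

All mycelium within the Eutypa margin, including the bottom layer, will be collected, weighed and homogenized. DNA from a weighed subsample will undergo absolute qPCR against known standards, using a Trichoderma-specific, single-copy target. The total equals copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/subsample mass). Strains will be ranked by mean log10 total across plates, even where their coverage matches.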